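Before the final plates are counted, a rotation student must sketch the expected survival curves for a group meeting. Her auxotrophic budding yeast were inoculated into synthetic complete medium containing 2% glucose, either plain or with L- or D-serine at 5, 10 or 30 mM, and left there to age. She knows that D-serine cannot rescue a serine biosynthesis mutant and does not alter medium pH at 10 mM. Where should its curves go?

Most people would draw every D-serine curve on top of the untreated one. To see what this assumes, write mean lifespan at dose c as rough bookkeeping:

D(c) = U + nutrition(c) + pH(c) + other(c).

U is untreated lifespan. Failed rescue argues against the nutritional term, and unchanged acidity removes the pH term at 10 mM. Neither observation constrains the last term, which only survival measurements can reveal.

In conditions like hers, the D-serine benefit is negligible at 5 mM, appears by 10 mM and then levels off, while the L-serine benefit keeps rising. She should therefore draw L > D ≈ U at 5 mM and L > D > U at 10 and 30 mM.

Once the counts arrive, she should estimate each difference in this identity at each dose, with confidence intervals:

L − U = (L − D) + (D − U).

The total benefit is the stereospecific advantage plus the control's own effect, so L − D alone understates it at high doses. The ordering rests on limited evidence, and the mechanism is unknown. Her counts will test the threshold, and an osmolarity-matched culture would assess osmotic effects.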